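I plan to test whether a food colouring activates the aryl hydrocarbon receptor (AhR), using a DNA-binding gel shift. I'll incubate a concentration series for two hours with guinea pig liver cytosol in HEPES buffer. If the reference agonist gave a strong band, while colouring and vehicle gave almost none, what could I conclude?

A match with vehicle can mislead when the control is already stimulated. An enzyme engineered for chemical locking, for example, can seem little affected by it, probably because it has locked itself. In AhR cell assays, DMEM can raise the baseline hundreds of times, with erratic damping by bovine serum. Hence short exposures use saline or pure adult human serum, although rankings can differ between them.

That masking needs something to activate the receptor beforehand. Your tubes contain no culture medium, and a nearly empty vehicle lane would exclude a substantial source in the cytosol. Take the result at face value: at those concentrations, the colouring doesn't detectably convert guinea pig AhR to its DNA-binding form.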